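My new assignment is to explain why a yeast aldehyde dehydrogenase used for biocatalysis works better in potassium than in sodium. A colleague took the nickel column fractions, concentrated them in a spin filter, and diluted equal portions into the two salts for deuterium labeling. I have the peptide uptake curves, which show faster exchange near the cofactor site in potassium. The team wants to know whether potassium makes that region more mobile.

Spin concentration leaves the imidazole concentration essentially unchanged, so both samples contain eluent. Equal amounts need not cancel, because imidazole can increase exchange in one ionic state and spare another. That behavior is known from one transporter, so I must check this enzyme directly. I will dialyze it into each salt, confirm cofactor binding, and label both preparations with and without imidazole restored to the carryover level at matched pH. Only the potassium-minus-sodium difference that exceeds replicate error without imidazole belongs in my explanation.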